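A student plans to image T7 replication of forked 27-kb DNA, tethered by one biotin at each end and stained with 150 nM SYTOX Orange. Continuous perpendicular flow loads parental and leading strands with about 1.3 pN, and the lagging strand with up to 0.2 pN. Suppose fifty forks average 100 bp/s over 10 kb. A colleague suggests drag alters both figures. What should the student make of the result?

For drag to change the rate or distance, it would have to help open the fork appreciably, hinder the polymerase, or pull the complex apart. The forces can be compared with what those effects require.

A load of 1.3 pN acting over the 0.34 nm of one base pair does roughly 0.4 pN·nm of work, about a tenth of thermal energy, which is 4.1 pN·nm. The lagging strand's 0.2 pN contributes several times less. Unzipping DNA takes roughly 15 pN, and stalling T7 polymerase by template tension takes tens of piconewtons. The loads here are enough to extend the DNA for imaging, but barely shift the energetics of stepping or protein dissociation. The single-biotin attachments also let the DNA swivel, so twist does not accumulate as the fork advances.

Any effect of drag should therefore be small beside the ordinary variation between forks. The student should take about 100 bp/s over 10 kb, a run of roughly 100 seconds, as a sound measure of T7 replication under these conditions, and report both means with their spread.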